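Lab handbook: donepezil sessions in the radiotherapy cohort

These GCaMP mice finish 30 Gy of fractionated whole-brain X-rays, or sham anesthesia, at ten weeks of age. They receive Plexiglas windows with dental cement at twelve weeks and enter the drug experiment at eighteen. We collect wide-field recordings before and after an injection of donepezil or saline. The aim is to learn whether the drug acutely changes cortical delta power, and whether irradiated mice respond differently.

These paired recordings come from imaging one mouse through one window twice in a day. Such pairs become misleading when a course of X-rays passes through the implant between recordings, because cemented Plexiglas can lose clarity while sham windows are spared. That calls for implanting after irradiation and using separate controls. Here the windows went on two weeks after the last fraction, and only an injection separates the recordings. Use the ordinary paired analysis.

1. Give each mouse drug and saline on separate days, in random order with adequate washout, to account for handling and order effects.
2. Keep illumination, exposure, and time since injection fixed, so that recordings are comparable.
3. Correct for hemoglobin absorption and track movement, since both blood volume and behavior affect the signal.
4. Calculate log(power after/power before) at 0.5–4 Hz, so that each mouse serves as its own reference.
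5. Subtract each mouse's saline value from its drug value to isolate the drug response. Compare these differences between irradiated and sham groups, with the mouse as the unit.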